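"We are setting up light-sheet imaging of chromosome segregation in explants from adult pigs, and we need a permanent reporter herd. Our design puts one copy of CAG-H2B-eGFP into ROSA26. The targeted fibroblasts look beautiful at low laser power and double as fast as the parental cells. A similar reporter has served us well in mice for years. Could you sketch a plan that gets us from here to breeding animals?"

I would change the allele first. Randomly integrated CAG-H2B-eGFP in pigs can be followed by severe neurodegeneration at three to five months, despite healthy cells and newborns. Tolerance in mice does not predict this. Your single-copy design is untested, but the suspected cause is too much fusion protein, and a safe harbor cannot protect against the protein itself. Dose remains unproven, since integration and vector features could contribute.

Expression from the beta-actin transcript gives roughly half the brightness of random CAG integrants and can support healthy breeding stock. That is enough for live chromosomes even on a conventional microscope.

1. Choose a Cas9 guide in the ACTB 3′ untranslated region. Keep the coding region, stop codon and native polyadenylation signal undisturbed.
2. Make a circular donor with about 1 kb of homology on either side of an encephalomyocarditis virus internal ribosome entry site and porcine H2B-eGFP. It should contain no promoter, extra polyadenylation signal, resistance gene or cuttable guide site.
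3. Transfect fetal fibroblasts, collect the roughly 2% that fluoresce about four days later, and expand them from single cells.
4. Check both junctions and the surviving wild-type allele with primers beyond the arms. Send heterozygous colonies with even nuclear signal for nuclear transfer, and resist ranking them by intensity. Try them on your light-sheet instrument now.
5. Score walking in founders and their young until well after five months, and only then enlarge the herd. No expression level is known to be safe. Lameness, tremor or ataxia calls for veterinary attention and examination of brain, spinal cord and muscle.
6. Mate carriers to wild types, expecting about half of each litter to carry the label. Homozygotes have not been evaluated.
7. Compare GFP with DAPI in cryosections of every tissue you will image. Paraffin processing destroys the fluorescence, so use anti-GFP antibody on embedded samples.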